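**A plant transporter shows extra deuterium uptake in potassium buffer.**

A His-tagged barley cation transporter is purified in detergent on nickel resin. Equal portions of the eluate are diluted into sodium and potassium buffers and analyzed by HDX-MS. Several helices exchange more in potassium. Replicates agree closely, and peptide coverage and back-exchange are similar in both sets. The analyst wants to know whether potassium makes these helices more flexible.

**Remove the elution imidazole and repeat the comparison in both ions.** Use thorough dialysis or size exclusion into each target buffer, with the same detergent and lipids throughout, and check that ligand binding survives.

Splitting one eluate equalizes the imidazole concentration, but one protein state may respond to it more than the other. The human serotonin transporter can gain uptake from imidazole in K+, including in TM10 and the TM12/C-terminal helix, while remaining nearly unchanged in Na+. Such an effect can imitate flexibility or conceal protection, however well replicates agree.

To find out whether the original data are usable, continue as follows.

1. Reconstruct the carryover of imidazole and sodium as eluate concentration divided by cumulative dilution. For example, 400 mM diluted eightfold and then tenfold leaves 50 mM at equilibration and 5 mM at labeling.
2. Divide each exchanged preparation in two, and restore those imidazole levels to one half at matched pH. Run all four conditions, because a control in sodium alone says nothing about the potassium state.
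3. Compute ΔD, potassium uptake minus sodium uptake, for every peptide and labeling time. The bias equals ΔD with imidazole minus ΔD without it.
4. Estimate the standard error of the bias as √Σ(s²/n) across the four conditions, where each has n independent replicates with standard deviation s. Give most credence to differences that clearly exceed their error at successive times.
5. Assign to the ion swap only the portion that remains without imidazole. A signal lost on removal and recovered on add-back is imidazole-dependent. One helix can show both contributions.

If imidazole affects neither state, dilution remains reasonable. If you cannot test it yet, report the uptake change and residual concentration without assigning a cause. The warning rests on one human protein in detergent and predicts neither a safe concentration nor an effect size for barley.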